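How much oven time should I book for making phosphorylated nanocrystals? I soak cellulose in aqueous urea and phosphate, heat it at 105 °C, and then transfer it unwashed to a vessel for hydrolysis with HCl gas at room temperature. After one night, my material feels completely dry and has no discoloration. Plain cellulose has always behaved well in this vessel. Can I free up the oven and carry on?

Carrying on now would probably give you a black solid. Undercured material blackens almost instantly and permanently in HCl gas, however dry and white it looks, apparently because of leftover urea or its breakdown products.

Book three days at 105 °C with ventilation, and weigh periodically. Continue past the steady decline until the mass nearly levels off, usually after two to three days, slightly above your starting dry solids minus the urea. The safe residue level is unknown, so expose a small portion first, and cure the rest longer if it blackens.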